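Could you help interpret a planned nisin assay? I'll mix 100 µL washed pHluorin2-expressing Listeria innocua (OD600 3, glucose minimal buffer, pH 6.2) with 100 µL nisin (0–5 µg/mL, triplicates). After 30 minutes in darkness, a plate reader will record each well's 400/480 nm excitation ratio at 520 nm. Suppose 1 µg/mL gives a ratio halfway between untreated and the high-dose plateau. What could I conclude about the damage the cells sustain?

The ratio reports cytoplasmic pH. Glucose lets intact cells hold their interior above pH 6.2, and nisin pores let it fall towards that of the buffer. Washing removes fluorescent medium, and darkness is harmless. Acid carried over from the nisin stock could lower the signal, but should be negligible at these dilutions in adequate buffer.

The tubes, tips and wells are less innocent, because cationic, amphipathic nisin adsorbs to plastic. Losses could appreciably shift the dose needed, making 1 µg/mL a nominal figure, but would not change what the ratio measures.

The larger issue is that the reader sums light from roughly a hundred million cells. Every cell losing part of its gradient and about half losing all of it can give the same reading. The second is a serious possibility: nisin binds lipid II and assembles pores cooperatively, and few pores are needed to drain so small a cell. The dense suspension also takes up peptide, so uneven mixing can leave some cells heavily dosed and others spared.

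The supported conclusion is therefore that nominal 1 µg/mL produces a half-maximal population response at 30 minutes, consistent with membrane permeabilisation. It does not show that each cell is half damaged, or that half are dead. A mixture of collapsed and largely intact cells is the likelier explanation, but establishing it requires ratiometric flow cytometry or microscopy alongside untreated and high-dose controls. Two peaks would indicate a mixture, and one intermediate peak would indicate graded damage. Plate counts would address survival.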